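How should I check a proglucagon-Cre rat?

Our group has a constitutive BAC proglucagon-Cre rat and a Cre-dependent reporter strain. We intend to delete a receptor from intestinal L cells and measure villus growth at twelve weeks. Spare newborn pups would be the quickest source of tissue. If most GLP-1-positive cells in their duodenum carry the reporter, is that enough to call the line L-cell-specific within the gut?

Best answer: No. That would show how well you reach newborn L cells, leaving open what else is labelled at twelve weeks.

In mouse small intestine, constitutive BAC proglucagon-Cre also labels GLP-1-negative mesenchymal cells in the villus core. They are undetected at birth but present in adults, and a reporter driven directly by the proglucagon promoter misses them. Your rat may or may not behave like the mouse, so look directly.

Take twelve-week duodenum from Cre-positive and Cre-negative littermates, all carrying your Cre-dependent reporter. Stain for the reporter and GLP-1, and score the lamina propria separately from the epithelium. Labelled, hormone-negative mesenchymal cells that appear there only with Cre mean that your driver marks stroma. Separate co-stains with vimentin and α-smooth muscle actin can help characterise them. In mice each catches only a subset, so read them alongside position, shape and GLP-1.

If labelled stroma expresses your receptor, a sensible control is to see whether an epithelium-restricted driver reproduces any growth phenotype. Raise a reporter litter to twelve weeks before assigning anything to L cells.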